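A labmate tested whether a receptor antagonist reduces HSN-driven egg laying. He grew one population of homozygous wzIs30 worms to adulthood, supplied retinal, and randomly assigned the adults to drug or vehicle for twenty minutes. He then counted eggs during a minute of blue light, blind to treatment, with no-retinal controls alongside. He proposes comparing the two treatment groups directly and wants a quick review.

His comparison is sound. Homozygous wzIs30 disturbs HSN development in some worms, which can mislead when groups differ in susceptibility, as a mutant and its control might. That situation calls for heterozygotes made by crossing. Here, however, a single population was randomized as adults, after the neurons had developed. Any malformed HSNs fall into the two groups by chance, and the brief treatment cannot have changed how they formed. He should go ahead and compare egg counts between drug and vehicle, reporting the difference with its uncertainty.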